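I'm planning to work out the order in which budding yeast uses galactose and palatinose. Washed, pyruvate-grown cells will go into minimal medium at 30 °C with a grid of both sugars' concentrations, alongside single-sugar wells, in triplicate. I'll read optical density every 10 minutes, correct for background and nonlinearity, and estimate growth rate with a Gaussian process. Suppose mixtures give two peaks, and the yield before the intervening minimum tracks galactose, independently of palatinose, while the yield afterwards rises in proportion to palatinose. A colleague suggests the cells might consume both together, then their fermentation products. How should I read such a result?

I'll start with what my colleague's idea predicts. If both sugars were consumed together, adding palatinose should raise the first yield, and a second phase on fermentation products should increase with both sugars. A first yield independent of palatinose contradicts that.

Could the materials produce this pattern anyway? Pyruvate leaves the cells derepressed, and washing removes it while briefly starving them, which mainly affects the initial lag. Palatinose could contain glucose or be hydrolysed in the acidic medium, but its linkage is quite acid-stable and yeast cleaves it internally. Any substantial free glucose would also make the first yield rise with palatinose. Minimal medium could run short of nitrogen or become too acidic, but that would cap the second yield, which instead stays proportional.

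The plate and lid limit oxygen and allow evaporation, while shaking affects settling. These can distort OD, and the correction and Gaussian process can shift a shallow minimum. None would plausibly tie one yield to galactose and the other to palatinose across a whole grid.

Galactose does leave some ethanol, which could contribute to later growth. The galactose-only wells show how much, and it cannot explain a second yield proportional to palatinose.

I would read the result as diauxie, with galactose used first and palatinose second, and the minimum marking the switch. Minor early palatinose uptake or later ethanol use remains possible, but joint consumption followed by growth on fermentation products does not fit the yields.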